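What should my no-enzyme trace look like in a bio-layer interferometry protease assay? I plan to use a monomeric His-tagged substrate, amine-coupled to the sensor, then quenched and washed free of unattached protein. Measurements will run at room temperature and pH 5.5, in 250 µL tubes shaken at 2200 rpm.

Best answer: With a coated surface in plenty of liquid, ask whether anything comes off, since released material behaves differently when diluted than when confined. Graphite coatings, for instance, grow thinner at very slow reagent flow, probably because accumulating iodine consumes the radicals forming them.

That dependence needs something to be released. On Ni-NTA at your pH, tagged substrate leaches into tubes and imitates cleavage, whereas 4 µL drops essentially stop the loss, probably through rebinding. But your protein is held by covalent amide bonds, which pH 5.5 won't break. Its tag anchors nothing.

Expect an essentially level trace. Keep your tubes, record the baseline, move into protease in matching buffer, and fit the initial slope as usual.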